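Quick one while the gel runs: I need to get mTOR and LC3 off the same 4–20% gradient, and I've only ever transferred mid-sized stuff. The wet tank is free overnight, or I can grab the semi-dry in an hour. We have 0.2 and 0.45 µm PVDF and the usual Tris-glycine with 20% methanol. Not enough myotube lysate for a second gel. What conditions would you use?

Use the wet tank overnight with 0.2 µm PVDF, at 30 V for about 16 hours at 4 °C with stirring. Drop the methanol to 10% to help mTOR (289 kDa) leave the gel, and omit SDS, which encourages LC3 to pass through.

If you have a spare cassette and can use both rigs, cutting the gel near 50 kDa is safer still. Transfer the top overnight as above with 0.02 to 0.05% SDS, and the bottom semi-dry onto 0.2 µm in your usual 20% methanol buffer, at 15 V for 20 to 30 minutes.

Either way, prewet the PVDF in methanol and put a second sheet behind the LC3 region as insurance. Check with Ponceau before blocking, and keep the gel wet until you know the largest markers have transferred.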